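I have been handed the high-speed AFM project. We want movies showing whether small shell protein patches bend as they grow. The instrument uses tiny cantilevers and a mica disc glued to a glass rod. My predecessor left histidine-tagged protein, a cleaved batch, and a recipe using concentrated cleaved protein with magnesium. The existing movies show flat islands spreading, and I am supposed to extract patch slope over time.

Faster scanning does nothing to weaken adhesion, so those islands could be flat because the mica holds them flat. I need the tagged batch, whose flexible cationic tails may anchor patches while letting them bend.

I will check which face is tagged, since it probably lands downward, and use MES at pH 6.5 without magnesium or fixative. The usual 50–100 ng may need scaling down for this little disc, because I want bare mica between islands. If binding fails, I will first try pH 6.0 or slightly more protein.

I will watch for up to an hour, looking for heights about a nanometer above the structural thickness as a sign of tethering. For isolated patches, I will calculate arctan(rim rise / horizontal distance) frame by frame, since averaging over minutes would blur remodeling. A rise of a whole protein thickness would suggest stacking.

The flattening explanation is not settled, so I should repeat any curved result with another linker. I may lose subunit detail, but slope is what I need.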